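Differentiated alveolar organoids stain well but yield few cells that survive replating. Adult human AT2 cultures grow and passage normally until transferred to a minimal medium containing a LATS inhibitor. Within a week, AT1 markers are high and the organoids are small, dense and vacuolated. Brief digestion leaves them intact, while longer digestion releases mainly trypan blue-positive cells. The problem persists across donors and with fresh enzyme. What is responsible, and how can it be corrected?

Most likely, the minimal medium is responsible. Withdrawing Wnt activators and growth factors while inhibiting LATS gives strong AT1 markers, but can leave adult organoids compact, vacuolated and so hard to separate that digestion kills the cells. AGER induction doesn't require withdrawal, so add the inhibitor to complete expansion medium, keeping CHIR, growth factors and the usual inhibitors.

Expand for about ten days, then treat for seven, starting at 10 µM for LATS-IN-1 (TRULI) and feeding every two to three days. The organoids should keep growing, though darker and denser. Expect AT2 cells alongside largely transitional AT1-like cells, identified by AGER. The gain in survival is uncertain and may depend on your formulation, so compare both media by live AGER-positive cells per dome and by attachment after replating.

Alongside this, stain intact organoids with calcein AM and propidium iodide on days 3, 5 and 7, because good marker staining does not prove viability. Live organoids that yield dead cells implicate the harvest, while death before digestion implicates the culture conditions.

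1. If they are alive but still replate poorly, differentiate them where they will be used, since AT1-like cells tear easily and reattach poorly. Plate AT2 cells at 50,000 to 100,000 per square centimetre on thin Matrigel or laminin, in expansion medium with 10 µM Y-27632. Switch to differentiation medium near confluence and assay in place five to seven days later. If you must start in 3D, replate after two or three days of induction and finish on the plate.
2. If they are dying even in complete medium, suspect the inhibitor dose or duration. Compare your usual concentration with a half and a quarter, alongside a vehicle control, keeping DMSO at or below 0.1%. Use the lowest dose and shortest exposure that give AGER induction.

Even in complete medium, digestion can take 30 minutes. Remove the gel with dispase or cold recovery solution, then digest with Accutase or TrypLE at 37°C, pipetting and inspecting every four minutes. Move released cells into buffer with BSA and Y-27632 after each round, use DNase and wide-bore tips, and accept small clusters, which usually replate better than single cells.

If recovery remains poor, assay the organoids intact, or use nuclei for sequencing.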